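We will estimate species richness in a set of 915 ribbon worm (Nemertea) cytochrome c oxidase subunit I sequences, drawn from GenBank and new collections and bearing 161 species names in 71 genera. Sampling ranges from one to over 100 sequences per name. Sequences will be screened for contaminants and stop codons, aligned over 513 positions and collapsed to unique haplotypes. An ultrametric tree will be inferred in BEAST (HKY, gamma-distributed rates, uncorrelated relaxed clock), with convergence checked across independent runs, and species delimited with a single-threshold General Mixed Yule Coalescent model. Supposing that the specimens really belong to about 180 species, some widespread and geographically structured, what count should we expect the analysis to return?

We should expect more than 180 entities, plausibly 200 to 300 or more, although that range is only a rough guess.

The model places one threshold where branching changes from a slow, between-species rate to a fast, within-species rate. Geographically isolated populations can carry mitochondrial lineages older than that threshold, so one widespread species may be counted several times, especially where it is heavily sampled. Uneven sampling and saturation in this short fragment also make the threshold less certain. Some young species will be merged, but probably too few to offset the splitting.

Dependence on the method is therefore large enough to affect our conclusion, and convergence in BEAST will not remove it. We will report the count and its confidence interval as mitochondrial lineages, and compare the partition with ASAP and mPTP, bearing in mind that all three use the same locus. An excess over the 161 names will not itself measure cryptic diversity. Splits will remain candidate species until supported by nuclear markers or morphology, ideally where the lineages occur together.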